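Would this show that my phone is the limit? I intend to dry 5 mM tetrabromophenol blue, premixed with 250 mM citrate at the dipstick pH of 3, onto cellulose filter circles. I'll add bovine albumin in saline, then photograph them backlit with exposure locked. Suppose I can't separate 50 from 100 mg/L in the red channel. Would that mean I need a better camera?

Best answer: Not on that evidence. You'd be blaming the detector while the chemistry upstream runs on settings copied from another format. Resolving two samples depends on how far apart their signals are as well as on noise, and a formula borrowed for a new purpose can give much less separation than it might.

In your case the camera supplies some of the noise, but the spot sets the separation. At pH 3, a 50 mg/L step may shift the red channel by only one or two units, where a better formulation could give around five. Treat those sizes as rough. You might buy a camera and still be photographing nearly identical spots.

Tetrabromophenol blue dried on filter paper can be two to three times as responsive at pH 4. You wouldn't guess this from its solution pKa, which tells you to stay acidic for a yellow blank, and nobody has pinned down why it happens. Nor does the gain continue upward, as the slope falls again by pH 5.

Make spots with 5–10 mM dye and 100–250 mM citrate at pH 4, drying the two separately, which also improves sensitivity. Run them beside pH 3 and pH 5 versions, with triplicate standards photographed at 15 minutes. Compare slope, straight range and detection limit, and accept a tinted blank if those are better. Next try less citrate, because surplus buffer dulls the response, and recheck the pH if you cut it sharply.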